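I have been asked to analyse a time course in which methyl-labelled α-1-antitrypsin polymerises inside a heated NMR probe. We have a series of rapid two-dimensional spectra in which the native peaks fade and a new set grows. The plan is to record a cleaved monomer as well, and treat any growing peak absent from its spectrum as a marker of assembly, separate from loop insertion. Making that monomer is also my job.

Our definition of an assembly marker depends entirely on where I cut. If I take the easy route with Glu-C, the break falls at P5–P4 and four positions in sheet A stay unfilled. Surrounding methyls can then sit up to around 0.3 ppm from their fully inserted positions. Ordinary insertion peaks would pass our test, and I would fit convincing kinetics to mislabelled signals.

So I want chymotrypsin's P1–P1′ product, and I will set aside extra protein to cover the large share trapped as complex. I will check the bovine enzyme on an aliquot, then scale up at 100 nmol per 150 nmol of antitrypsin, overnight at 37 °C. After quenching with inhibitor cocktail, I will run a 0–1 M NaCl anion-exchange gradient in 20 mM Tris, pH 8.0, and keep the gel-pure cleaved fractions.

Using the time course's buffer and probe temperature, I will score each growing peak by Δδ = √[ΔδH² + (ΔδC/4)²]. I should warn the group that few assembly markers, or none, may survive.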